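Incomplete coverage quietly mixes groups that I think are separate. I've been reading about fibroblasts sorted shortly after mouse heart attacks. Their activation reporter probably trails the protein it represents, so the dark fraction contains plenty of activated cells and expression differences shrink.

Cotransfection gives the same pattern, though its cause is unknown. Cells selected for one plasmid's marker often don't express all the others, so the collected population is a mixture with a misleadingly low average output.

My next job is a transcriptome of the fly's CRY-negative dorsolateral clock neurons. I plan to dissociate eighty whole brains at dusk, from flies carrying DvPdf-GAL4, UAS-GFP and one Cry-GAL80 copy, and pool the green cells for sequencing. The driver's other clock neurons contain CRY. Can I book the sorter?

My pool's identity rests on one tool acting in every unwanted cell, and pooling will hide any exceptions. Here the contaminants would be green instead of dark: unrepressed neurons, whose transcripts I'd attribute to CRY-negative cells. I can't fix that by waiting, as one might with hearts, because the probable cause is insufficient GAL80.

Having CRY doesn't ensure subtraction. With this driver, one copy clears the fifth small ventrolateral neuron and the CRY-positive dorsolateral neuron, yet all four PDF-positive small ventrolateral neurons stay green. They could outnumber my roughly three targets per hemisphere. I'll add Pdf-GAL80, stain for PDF and CRY beside siblings without GAL80, and book only once the green cells prove to be the intended ones.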